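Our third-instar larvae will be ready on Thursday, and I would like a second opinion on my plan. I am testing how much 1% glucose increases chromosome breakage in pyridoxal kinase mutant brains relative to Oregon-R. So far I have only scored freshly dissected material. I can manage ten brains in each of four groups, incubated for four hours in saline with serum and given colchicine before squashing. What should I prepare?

Prepare medium containing 1.7 mM tyrosine and use it in all four groups from time zero. Otherwise, expect colchicine to leave spindles in around 40% of mitotic cells in your glucose-treated mutants, even though the other groups arrest normally. Tyrosine brings that down by roughly half. Pyridoxal phosphate would help arrest as well, but would mask the glucose effect by suppressing breakage.

On Thursday, dissolve tyrosine (0.31 mg/mL) in warm 0.7% NaCl, then cool it before adding 10% fetal bovine serum. Incubate each group in 2 mL at 25°C. Colchicine goes in at 2.5 hours, to 10 µM, and hypotonic treatment and fixation start at four hours.

Try for 80 metaphases per brain, giving 800 per group, and compute 100 × aberrations / metaphases brain by brain. Note any anaphases, and stain spare brains for tubulin to measure the remaining resistance.

Make room for a fifth dish of mutants in glucose without tyrosine. Breakage appears unaffected by tyrosine, but the evidence is slim and this dish lets you check.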